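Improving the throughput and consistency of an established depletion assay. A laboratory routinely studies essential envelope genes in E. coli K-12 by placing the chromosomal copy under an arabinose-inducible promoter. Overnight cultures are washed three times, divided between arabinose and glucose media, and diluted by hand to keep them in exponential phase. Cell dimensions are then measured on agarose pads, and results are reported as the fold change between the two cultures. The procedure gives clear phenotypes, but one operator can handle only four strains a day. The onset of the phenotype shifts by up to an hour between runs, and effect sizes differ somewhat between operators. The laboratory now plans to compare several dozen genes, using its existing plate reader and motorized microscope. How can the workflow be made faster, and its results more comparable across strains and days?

I would move growth to 96-well plates, fix samples for automated imaging, and compare strains by generations since arabinose removal. Depletion depends largely on dilution through growth, so differences in starting state, residual arabinose and dilution timing probably explain much of the drift.

- Standardize the start. Inoculate from arrayed glycerol stocks, then regrow the overnights for at least four doublings in one batch of defined medium. Use the lowest arabinose concentration that gives uniformly normal cells, judged against the parent's dimensions, since excess protein delays onset.
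- Replace the three washes with one plate spin and a large dilution, around 1:1,000, into prewarmed medium containing arabinose or 0.2% glucose. Several starting dilutions let you sample different depths of depletion without diluting again by hand.
- Grow 150 µL per well at 37 degrees with shaking, reading every five to ten minutes. Fill the edge wells with medium, calibrate the reader against a cuvette, and sample below a cuvette OD600 of about 0.3. Calculate generations from the known inoculum.
- Fix in about 2.5% formaldehyde, spot onto multipad agarose slides, and image with autofocus and saved positions. Measure at least 300 cells per sample with one segmentation pipeline.
- Include the parent and a reference depletion strain on every plate. Randomize positions and run each strain on three days, treating days as replicates.

Report absolute dimensions and compare each strain with the parent in the same sugar. The current fold change mixes depletion with the effects of carbon source and possible overexpression in arabinose. It can also understate a gene's effect, because a strain lacking native regulation may already be partly defective in arabinose, even at a normal growth rate. Where a strain consistently differs from the parent in arabinose, add back the gene under its native promoter. Rescue ties that defect to the gene, while failure suggests polarity, a secondary mutation or a faulty add-back. Summarize each gene by its baseline in arabinose, generations to onset and effect size relative to the parent at a set interval afterwards, with day as a blocking factor.

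Before scaling up, have two operators run four familiar strains by both methods, comparing live and fixed cells. Strains that lyse or distort on fixation are better followed live on glucose pads, while very stable proteins may need one scheduled back-dilution.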